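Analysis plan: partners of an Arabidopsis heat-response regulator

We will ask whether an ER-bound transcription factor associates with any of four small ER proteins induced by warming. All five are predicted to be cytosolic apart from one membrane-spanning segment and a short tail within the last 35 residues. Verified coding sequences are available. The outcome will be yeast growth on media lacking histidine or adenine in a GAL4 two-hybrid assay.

The primary analysis will use full-length proteins fused to GAL4 at their N-termini, in both orientations. Such anchored fusions can report selective binding, while soluble domains alone may yield false negatives. Anchor deletions of either and both partners will run concurrently as secondary comparisons.

A positive call requires growth absent from empty-vector and unrelated ER tail-anchored controls. Loss of growth with an expressed deletion will indicate anchor dependence and will not overturn that call. Because supporting evidence covers few proteins, we will assess dependence separately for every pair.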